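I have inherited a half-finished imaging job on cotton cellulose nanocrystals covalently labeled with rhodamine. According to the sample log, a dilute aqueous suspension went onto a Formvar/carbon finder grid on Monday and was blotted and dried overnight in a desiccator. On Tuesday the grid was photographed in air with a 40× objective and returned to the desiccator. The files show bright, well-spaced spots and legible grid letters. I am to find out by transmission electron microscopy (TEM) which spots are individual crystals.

My first question is whether anything could have rearranged the crystals since those pictures were taken. That happens when fluorescence is recorded wet and the grid is dried afterward, because the retreating water drags particles around and gathers them into clumps. GFP invites that order of work because it dims badly when dried. In such a case I would deposit the crystals in 1% gelatin to hold them for both images.

This grid, however, dried on Monday and was photographed on Tuesday. Any movement from drying was over before the map was made, and the rhodamine is evidently bright enough dry. Gelatin would gain me nothing, so I will do an ordinary correlation on the existing grid.

1. I will mark isolated spots within the openings, away from background near the bars, and note their grid letters.
2. I will take any extra fluorescence pictures now, including a blank grid, because electrons will damage the sample.
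3. I will load the grid as it is. A rinse or stain would bring liquid back and could move things.
4. At low magnification, I will find the lettered squares and use their corners to work out rotation, scale and any mirror flip.
5. I will confirm each target from the arrangement of its neighbors, leaving out ambiguous matches.
6. I will photograph each target at higher magnification with a modest dose and score it as one crystal or several. Light cannot separate objects closer than roughly 200 nm, so that decision belongs to TEM.

If accurate dimensions are wanted later, I can negatively stain a separate grid. Any clusters I find may have formed on Monday, so they say little about the original suspension, but they are still the objects photographed on Tuesday. I can book the microscope.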